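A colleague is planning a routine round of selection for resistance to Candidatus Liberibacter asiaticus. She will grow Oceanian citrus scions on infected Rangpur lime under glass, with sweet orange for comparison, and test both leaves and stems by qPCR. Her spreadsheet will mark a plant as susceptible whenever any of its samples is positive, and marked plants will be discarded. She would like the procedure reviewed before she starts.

The sampling is sound, but the spreadsheet rule risks discarding the plants she is looking for. Under these conditions, several Oceanian genotypes give positive stems while their leaves remain negative, their forced regrowth is negative, and their budwood does not pass on infection. In sweet orange, positive stems go with infected leaves and transmission. Her rule would give these very different plants the same score.

She should confirm that the rootstocks are infected and record each tissue separately. A positive stem should be retested with midribs and young flush from that shoot, beside susceptible and uninfected controls. Leaves that are positive on repeat testing exclude full resistance.

Plants positive only in the stem need 24 months of leaf monitoring and a transmission test. For the latter, two apical pieces of 3–5 cm go onto healthy sweet orange, which is tip-pruned at three months and has 4–6 leaves tested at 12 and 24 months. Last, she should cut the original scion to 5 cm above the union and test 5–10 new leaves after 30 days.

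I recommend changing the stem-only outcome from "discard" to "retain", with the final score taken from leaves, transmission and regrowth.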